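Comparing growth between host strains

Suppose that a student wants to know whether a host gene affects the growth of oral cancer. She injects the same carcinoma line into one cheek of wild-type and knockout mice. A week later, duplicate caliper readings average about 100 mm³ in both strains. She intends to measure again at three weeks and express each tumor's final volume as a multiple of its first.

Her denominator may contain almost no tumor, because calipers enclose cheek muscle along with any small growth inside it. Duplicates repeat this bias, and the inflated baseline flattens the ratio. She should obtain both volumes by CT, using software to align each head with its mirror image and sum the excess tissue on the injected side. Ratios are usable only when baselines well exceed the variation between repeat scans. Without imaging, she should keep every injected mouse, abandon ratios and compare later absolute volumes, a reasoned but untested alternative.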